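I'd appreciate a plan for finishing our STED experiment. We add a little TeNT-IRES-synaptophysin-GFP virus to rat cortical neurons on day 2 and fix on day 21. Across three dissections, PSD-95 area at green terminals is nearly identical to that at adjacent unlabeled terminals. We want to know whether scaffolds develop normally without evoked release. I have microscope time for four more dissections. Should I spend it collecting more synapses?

Spend it on a different control group. TeNT can cut up a terminal's VAMP2 without enough reporter accumulating to be seen, so many of your adjacent terminals may be silent too. Discarding dim ones will not help, and more synapses would only make a diluted estimate more precise.

1. **Split every dissection between two viruses.** This is the essential change. On day 2, give half the coverslips your current virus and half a matched virus carrying only synaptophysin-GFP, adjusted to similarly sparse labeling.
2. **Image synapses with an unmistakably green partner in both arms.** The controls are then free of toxin, and any viral preference for certain neurons applies equally.
3. **Avoid target cells with green somata or dendrites.** This lowers the risk of postsynaptic toxin expression.
4. **Confirm the block.** Test depolarization-evoked FM loading in both arms. Because your claim is developmental, include a test before synapses form.
5. **Assess your old controls.** Stain extra coverslips for bassoon and uncleaved VAMP2, and choose terminals without viewing VAMP2. Record the fraction lacking it among non-green terminals in TeNT cultures (q), green terminals there (s), and terminals in toxin-free cultures (b). The silenced fraction of neighbors is f ≈ (q − b)/(s − b), and your original comparison retains roughly 1 − f of the real difference. You need your own value, as the evidence for this problem is qualitative and from a single system.
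6. **Analyze coverslip means.** Fit PSD-95 area against virus, with dissection as a block, and report the confidence interval.
7. **Compare network activity**, for example by calcium imaging. A difference between dishes cannot by itself prove a local synaptic effect.

Hold off interpreting the existing data. If f proves small, they remain a useful within-dendrite comparison. Otherwise, base your conclusion on the new experiment.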